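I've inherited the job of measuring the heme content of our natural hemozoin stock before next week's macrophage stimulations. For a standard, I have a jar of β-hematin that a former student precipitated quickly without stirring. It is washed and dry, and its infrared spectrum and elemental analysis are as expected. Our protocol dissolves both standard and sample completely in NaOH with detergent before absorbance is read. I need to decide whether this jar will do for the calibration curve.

Use the jar and calibrate as usual. I'll weigh it, dissolve it, prepare serial dilutions and read the stock against the linear range, allowing for dilution.

Hurried precipitation would worry me if the cells were receiving this powder intact. It favors nanocrystalline clumps, which can roughly triple IFNγ-induced nitric oxide in a mouse macrophage line where parasite-sized crystals double it. I would then need crystal sizing and a direct comparison with natural pigment, which may be stronger still. But my standard is fully dissolved, so its former crystal size cannot affect the absorbance.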